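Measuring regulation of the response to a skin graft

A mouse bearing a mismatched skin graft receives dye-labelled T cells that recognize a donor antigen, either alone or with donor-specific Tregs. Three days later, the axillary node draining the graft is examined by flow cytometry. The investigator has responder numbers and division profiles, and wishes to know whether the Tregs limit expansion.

That sample alone can reverse the answer. Tregs appear to detain divided responders that would otherwise emigrate, so a suppressed node may contain more cells with less dye. Harvest both groups on consecutive days, initially days 3, 4 and 5, and compare absolute responder counts and dye profiles in node, spleen and graft together. Fewer divisions and fewer cells across sites, without extra death, support suppression. An excess confined to the node suggests retention. Evidence for this behaviour is indirect and comes from infection, so establish graft timing with a responder-only pilot.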